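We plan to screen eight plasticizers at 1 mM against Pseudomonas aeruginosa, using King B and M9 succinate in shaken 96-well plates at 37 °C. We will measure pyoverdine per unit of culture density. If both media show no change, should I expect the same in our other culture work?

Your two tests have their vessel in common. Whatever a shared step conceals, it conceals from both, so agreement can mislead. Feed mill invoices and farmer interviews can give identical counts of herds using antibiotics while both omit drugs bought directly from veterinarians.

Your media are those two records, and the wells could cause the omission. If they hold control production down, possibly by limiting oxygen, an inhibitor may look inert.

So don't count on the negative carrying over. Plasticizers that seem inactive in plates in both media can cut pyoverdine by roughly a quarter to four-fifths in flasks, though the evidence covers only one strain. Retest all eight in 5 mL of M9 succinate in 50 mL flasks at 180 rpm, beside matched plates. Give each format solvent controls and three biological replicates before claiming no effect.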